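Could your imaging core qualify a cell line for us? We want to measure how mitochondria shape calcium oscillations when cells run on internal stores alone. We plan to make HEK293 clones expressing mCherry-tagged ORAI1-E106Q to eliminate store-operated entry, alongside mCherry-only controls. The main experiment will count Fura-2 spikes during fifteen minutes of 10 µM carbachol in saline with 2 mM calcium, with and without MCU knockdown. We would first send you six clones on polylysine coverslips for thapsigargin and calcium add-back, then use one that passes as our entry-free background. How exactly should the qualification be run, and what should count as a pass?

Thapsigargin followed by calcium add-back is well suited to showing a large loss of store-operated entry, and ORAI1-E106Q should produce one by poisoning channels that contain native subunits. Here, however, a flat trace would be taken to mean that outside calcium contributes nothing to oscillations, which is a stronger claim.

Fura-2 reports the balance of influx and removal, so a small residual influx can be hidden by extrusion and mitochondrial uptake. During carbachol stimulation SERCA is working, and that trickle could refill stores enough to sustain spikes, since only the calcium lost from the cell needs replacing. Carbachol may also open receptor-operated routes that thapsigargin does not test. A clone could thus pass add-back and still use external calcium. Because mitochondria influence entry, an MCU effect could then be wrongly assigned to internal stores. Optical interference is a small concern, as mCherry is well separated from Fura-2, and polylysine is shared with the controls.

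Add-back should therefore serve only as the first screen. Apply about 1 µM thapsigargin in calcium-free saline, let the transient subside, restore 2 mM calcium, and retain clones with normal release and negligible entry in individual cells, alongside mCherry controls.

The deciding test should use fresh coverslips without thapsigargin. Record fifteen minutes of 10 µM carbachol in either 2 mM calcium or calcium-free saline with EGTA, switching just before stimulation to avoid depleting stores beforehand. Repeat on three days. A clone passes if its initial response is preserved and its spike count and rundown match between solutions within a preset margin, such as 20%, chosen to be smaller than the MCU effect of interest. Controls should oscillate for longer with calcium present.

Hidden entry is a credible risk, though not a certainty. Any clone that keeps spiking longer in calcium should fail, however flat its add-back trace.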